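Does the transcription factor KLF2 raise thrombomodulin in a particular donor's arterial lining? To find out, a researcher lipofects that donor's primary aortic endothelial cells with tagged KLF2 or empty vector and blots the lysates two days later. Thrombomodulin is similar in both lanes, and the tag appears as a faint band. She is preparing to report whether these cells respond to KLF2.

**1. What would reporting "no response" get wrong?**
KLF2 was barely expressed, probably because plasmid sensing triggered suppression through TBK1/IKKε. Extra DNA won't reliably overcome that.

**2. How can she test it properly?**
She should lipofect both groups in complete medium with 2.5 µg DNA per million cells, adding 5 µM MRT67307 immediately beforehand. After rinsing at 4 hours, she must **renew this kinase inhibitor until hour 24**. Expression should rise about four- to fivefold.

**3. When should she measure thrombomodulin?**
She should measure at 48 hours, a day after washout, confirming KLF2 expression and checking that inflammatory signaling has recovered.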